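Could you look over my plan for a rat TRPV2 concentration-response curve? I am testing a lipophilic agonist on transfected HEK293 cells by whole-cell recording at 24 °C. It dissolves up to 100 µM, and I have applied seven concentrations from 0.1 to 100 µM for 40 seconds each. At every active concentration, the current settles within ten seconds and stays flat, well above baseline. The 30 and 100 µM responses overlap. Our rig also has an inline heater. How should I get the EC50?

Traces like these arise when solution exchange and channel activation both finish well within the application. The flat portion then represents the steady-state response to that concentration.

Trouble comes with weak, poorly soluble agonists whose rat TRPV2 currents are tiny and, even after sensitization, keep creeping upward for minutes at room temperature. Those call for one agonist-free heat ramp to about 60 °C, followed by dosing at 42 °C. Your currents settle within ten seconds, so leave the heater off and analyze what you have.

Average the last few seconds of each application and subtract the pre-agonist baseline. For each cell, fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill slope, keeping different voltages separate. The overlap at 30 and 100 µM anchors the maximum. Make sure that some points also fall on the rising part, and run the usual vehicle and untransfected controls. Then summarize the EC50 across cells with its uncertainty, stating the voltage and the temperature of 24 °C.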